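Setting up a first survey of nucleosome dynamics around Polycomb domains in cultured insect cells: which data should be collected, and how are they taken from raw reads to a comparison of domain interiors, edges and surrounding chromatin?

I would collect CATCH-IT, which captures newly synthesized histones, with matched MNase input and H3K27me3 ChIP-seq in S2 cells. Add existing RNA-seq and CP190 and dCTCF maps. Tagged H3.3 is an easier alternative, but reports turnover only indirectly unless induced as a pulse. At dCTCF-bound edges, low-salt H3.3 can peak where turnover dips, so rely on the labeling there.

1. Grow three independent cultures, starve them of methionine for 30 minutes, and label with 4 mM azidohomoalanine for about three hours. Include a methionine control for background.
2. Digest to mostly mononucleosomes, save input, and sequence 20 to 30 million read pairs per library.
3. Trim, align to dm6 with Bowtie2, remove low-quality alignments and blacklisted regions, and keep 120 to 180 bp fragments.
4. Calculate depth-normalized log2 pulldown over input in 25 bp bins. Active promoters should show clear enrichment.
5. Call broad H3K27me3 domains with epic2, refine each border to the sharpest transition in 200 bp bins, and inspect by eye.
6. Define edges as 2 kb either side of each border, interiors as the remainder, and flanks as the next 10 kb outward.
7. Plot heatmaps and profiles with deepTools, oriented with the domain on the same side. Compare regions within each replicate, bootstrapping over domains because neighboring bins are not independent.

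Analyze Polycomb response elements and edges near active promoters separately, since both turn over quickly and can dominate an average. Also group edges by the proteins bound within 1 kb, because pooling can hide opposite behaviors.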